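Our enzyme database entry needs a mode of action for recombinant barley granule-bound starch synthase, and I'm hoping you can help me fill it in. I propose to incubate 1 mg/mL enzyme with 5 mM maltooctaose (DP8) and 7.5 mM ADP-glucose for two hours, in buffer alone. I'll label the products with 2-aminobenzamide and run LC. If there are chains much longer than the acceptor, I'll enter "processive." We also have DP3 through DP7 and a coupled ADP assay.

Sample much earlier. That reaction is essentially over within an hour, and by then released chains could have been extended many times. One label would also hide a length dependence, since this enzyme looks distributive through DP6, piles up DP7, and is nearly three times as active on DP8.

Take an aliquot before adding donor and several at low conversion, starting within minutes and diluting the enzyme if necessary. Stop each at 95°C for two minutes. Look for a tail while DP8 still exceeds DP9. After subtracting starting impurities, calculate F = (DP10 and longer)/(DP9 and longer), and extrapolate F against conversion to zero.

Alongside this, follow DP3 beyond DP7 for up to 24 hours, rejecting late samples with rising chains below DP3. Obtain relative initial rates k for all six acceptors. Compare both time courses, at equal glucose incorporation, with concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), varying k above DP8. A poor fit rules out only that distributive model.

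Enter "appears distributive through DP6." Add "evidence supports processivity at DP8" if F stays clearly positive, or "distributive at DP8" if it heads to zero.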